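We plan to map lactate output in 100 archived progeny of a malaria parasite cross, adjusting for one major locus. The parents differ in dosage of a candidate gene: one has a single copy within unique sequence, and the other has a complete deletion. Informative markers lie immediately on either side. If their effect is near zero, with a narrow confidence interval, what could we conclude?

You would be drawing a conclusion about gene number from neighbouring markers. With a tandem array this is risky, since repeats can be lost or gained while the markers stay the same. A real effect can then vanish from the scan, and finding it takes copy counts for every offspring, tested within each major-locus genotype.

But that requires repeats, and your locus has none. Each haploid offspring inherits either the lone gene or the gap, and the adjacent markers tell you which.

Read the scan in the usual way. Report the adjusted effect and its interval, and if that excludes any difference you would care about, conclude that the gene's presence has little average effect on lactate output in this cross.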